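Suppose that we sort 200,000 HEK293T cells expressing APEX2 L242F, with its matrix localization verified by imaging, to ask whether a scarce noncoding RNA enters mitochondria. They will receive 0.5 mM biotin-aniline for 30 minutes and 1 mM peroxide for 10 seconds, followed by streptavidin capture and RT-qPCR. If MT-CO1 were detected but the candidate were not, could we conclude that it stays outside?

A mistargeted enzyme is the obvious concern, but the imaging answers it. Less obvious is that a negative result would rest on a reagent dose established for another class of molecule. An amount that marks one target well may mark very little of a second. Abundant species then remain visible while rare ones drop below detection, so a positive control can pass in an assay too weak for the question.

Here, 0.5 mM is a convention from protein labeling, and it limits RNA recovery. MT-CO1 is plentiful enough to survive that loss, but a scarce RNA from a small sample may not be. We could end up excluding a true resident of the matrix.

Use 5 mM biotin-aniline, which recovers more RNA with no evident loss of spatial specificity and, by itself, barely affects viability. Biotin-phenol is no substitute, because at 5 mM it captures substantially more off-target RNA and could make an outside transcript look imported. Incubate for 30 minutes at 37°C, keep the 10-second pulse, and quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Extract immediately and treat with DNase before capture. Compare the candidate's recovery with that of nuclear XIST, and if it is still missing at 5 mM, report it as below detection.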